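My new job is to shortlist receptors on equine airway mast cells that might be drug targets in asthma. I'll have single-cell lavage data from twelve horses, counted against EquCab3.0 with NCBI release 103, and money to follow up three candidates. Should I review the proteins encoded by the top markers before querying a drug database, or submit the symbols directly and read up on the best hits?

The database will see only names, and mine will come from an annotation with imperfections. An unnamed gene would at least drop out visibly. A gene with somebody else's name will collect all of that other gene's pharmacology, and reading the literature afterwards will only make the mistake more convincing.

For this horse reference there is a specific suspect: tryptase appears to carry the symbol RET. A secreted protease could thus reach the top of my list as a mast cell receptor kinase, complete with available inhibitors. I could spend a third of the budget on it while wondering why TPSAB1 never turned up.

I'll check the proteins first. After finding the cluster through MS4A2, FCER1A, LTC4S and GATA2, I'll rank by fold change and note both the expected markers that are missing and the surprises that are present. For RET, I must take the sequence from our actual reference, since fetching it by name elsewhere could simply give me the kinase. About 275 residues would suggest tryptase, and about 1,100 true RET. Then I'll align it with human tryptases and look for high homology and the catalytic histidine, aspartate and serine. If those hold, I'll record it as "tryptase (annotated as RET)", correct the mapping, and remove it from the receptor candidates before running the query.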